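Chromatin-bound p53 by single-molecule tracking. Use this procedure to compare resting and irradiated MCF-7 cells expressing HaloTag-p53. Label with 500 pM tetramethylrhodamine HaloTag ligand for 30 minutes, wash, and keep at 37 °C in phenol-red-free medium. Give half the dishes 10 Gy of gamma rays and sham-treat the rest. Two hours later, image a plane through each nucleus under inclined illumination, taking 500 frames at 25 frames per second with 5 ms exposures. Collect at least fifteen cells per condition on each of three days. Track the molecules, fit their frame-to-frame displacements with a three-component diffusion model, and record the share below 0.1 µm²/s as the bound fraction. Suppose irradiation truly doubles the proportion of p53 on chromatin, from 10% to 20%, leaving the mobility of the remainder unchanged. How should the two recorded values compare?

Let's start with what happens in the 40 ms between frames. A bound molecule barely moves, whereas one diffusing at roughly 3 µm²/s travels about 0.7 µm laterally and 0.5 µm axially. Mobile molecules therefore leave focus or escape linking more often, and our displacements overrepresent bound ones.

How much does that affect the comparison? Suppose, roughly, that we capture mobile steps half as efficiently as bound steps. A true 10% becomes 10/(10 + 45), or 18%, and a true 20% becomes 20/(20 + 40), or 33%. The ratio is still 1.8. Even at 30% efficiency, we record 27% and 45%, a ratio of 1.7. Because mobility is unchanged, the same bias acts in both conditions, and we would need to lose nearly all mobile steps to hide the increase.

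We should also consider p53 accumulating after irradiation, which could crowd the images and cause false links. Labelling at 500 pM should keep spots sparse, and spot counts per frame will confirm that. Finally, could localisation error push bound molecules over our threshold? An error of roughly 30 nm adds only about 0.02 µm²/s, comfortably below 0.1.

We should therefore record a clearly higher bound fraction after irradiation, a little under twice the sham value, roughly 1.7 to 1.9 times. Both percentages will probably exceed the true ones, so absolute occupancy would need a correction for loss from focus, but the comparison stands.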